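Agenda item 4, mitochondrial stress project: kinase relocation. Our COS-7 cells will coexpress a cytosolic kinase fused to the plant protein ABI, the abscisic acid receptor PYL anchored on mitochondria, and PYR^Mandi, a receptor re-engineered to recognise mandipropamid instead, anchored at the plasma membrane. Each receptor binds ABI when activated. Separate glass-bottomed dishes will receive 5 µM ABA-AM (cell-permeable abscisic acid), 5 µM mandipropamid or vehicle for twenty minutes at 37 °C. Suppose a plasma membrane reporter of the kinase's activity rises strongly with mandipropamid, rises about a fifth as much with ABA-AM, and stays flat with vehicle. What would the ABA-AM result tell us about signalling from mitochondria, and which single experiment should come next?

A fifth of the response need not mean a fifth of the kinase. Confining an enzyme within about ten nanometres of the membrane, in a cell a few micrometres thick, raises its local concentration roughly a hundredfold. If mandipropamid saturates the reporter, recruiting just a few percent of the kinase there could explain the whole ABA-AM signal.

Could the signal really travel from mitochondria? A protein diffuses across this cell in tens of seconds, so twenty minutes is ample for a relay, and peripheral mitochondria in flat COS-7 cells might even touch the membrane. Clustering could also activate kinase that then dissociates. But simple sequestration should lower activity at the surface, so I need an extra mechanism to explain a rise.

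The shorter route is through the receptor already sitting beside my reporter. PYR^Mandi was remodelled to favour a neutral, hydrophobic ligand, and I would expect it to reject free abscisic acid. However, I am adding a neutral ester, with the carboxylate masked, and selectivity against the acid does not guarantee selectivity against that. Esterases will clear it inside cells, but the medium holds around a thousand times the cell volume and keeps resupplying it. Weak activation could be enough, and separate dishes only exclude carryover.

Flat vehicle argues against solvent effects and drift. Ester hydrolysis releases formaldehyde and acid, a less likely explanation at 5 µM, but one that would also operate without PYL. Imaging would probably show kinase on mitochondria while missing a small surface pool. Removing PYL asks directly whether the mitochondrial anchor is needed.

The result would not yet demonstrate signalling from mitochondria. ABA-AM activating PYR^Mandi is a real risk and my leading explanation, though unproven. I will repeat the same three treatments with and without mitochondrial PYL, matching expression of the other components. A persisting ABA-AM response would show that mitochondrial recruitment is unnecessary; its loss, with the mandipropamid response intact, would support a mitochondrial contribution.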